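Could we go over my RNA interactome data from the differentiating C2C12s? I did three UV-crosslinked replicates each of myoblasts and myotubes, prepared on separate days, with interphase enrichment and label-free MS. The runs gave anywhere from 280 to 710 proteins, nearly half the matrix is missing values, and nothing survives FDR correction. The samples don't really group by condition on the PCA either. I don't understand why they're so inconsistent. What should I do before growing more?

The likeliest cause is variable recovery between preps, compounded by the MS missing weak peptides in the poorer samples. Interphase collection is hard to reproduce across days, and with three replicates and half the values missing, you have little power to detect real changes. I'd hold off growing more until you've looked at the existing data.

Colour the PCA by prep day, run order and protein count, and plot summed intensity for each run. If the first component follows count or intensity, and mostly faint proteins are missing, recovery or loading is the problem. Ask the facility for the QC runs from that queue, since steady standards point to the prep, while drift or polymer peaks call for cleanup and reinjection. Grouping by day suggests a batch effect, including differences in UV dose. If only the myotubes scatter, check your images or myosin heavy chain levels for uneven differentiation.

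Next, search all six files together with match between runs, remove contaminants, and keep proteins measured in at least two replicates of each condition. Normalise on the consistently detected RNA-binding proteins and use limma without imputation, listing proteins exclusive to one condition separately. Include day in the model if each day contained both conditions. If the conditions were prepared on different days, the two effects can't be cleanly separated, so treat this as a pilot.

Before repeating, split one crosslinked lysate into three and enrich each portion. Disagreement implicates the extraction or MS, whereas agreement points back to culture or crosslinking. Overloaded TRIzol is a common culprit with protein-rich myotubes, so use at least 1 mL per 10 cm² if the interphase is bulky, and do three separations. If recovery is consistent but still low, pilot 0.1% formaldehyde for 10 minutes alongside UV, since it can recover much more protein. Its specificity is uncertain in C2C12s, so check RNase dependence and exclusion of histone H3 and actin, and keep UV for confirming direct binding.

For the real experiment, crosslink drained plates at a fixed dose, freeze the lysates, and extract four or five replicates per condition together, matched by RNA input. Use DIA or TMT, include an uncrosslinked control, and save total proteome aliquots, because differentiation changes abundance as well as binding.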